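A microscopist who sees bright spots naturally assumes that the labelled protein gathers there. But in nematode neurons, the fluorescent label mNeonGreen can form spots unaided, probably by clumping. An evenly spread protein could thus acquire a false address, which is why one checks with a different label.

Those who study the brain's daily clock similarly trust their reporters. Yet adding the clock protein CRY1 slows the rhythm less when its partner, PER2, is fused to light-emitting luciferase, although untreated rhythms look alike. The fusion possibly changes their interaction, though other differences between mouse lines could contribute.

In each case, something attached for observation may help produce the observation. Bring that thought to this problem.

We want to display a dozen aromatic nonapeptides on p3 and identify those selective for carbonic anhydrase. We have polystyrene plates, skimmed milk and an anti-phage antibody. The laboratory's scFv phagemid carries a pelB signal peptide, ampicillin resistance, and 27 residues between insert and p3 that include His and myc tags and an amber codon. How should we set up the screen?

The peptides are what we wish to observe, and the tagged stretch, three times their length, is our attachment. Such a pairing can bind wells containing only blocker, so a selective peptide gets scored as nonspecific. Nobody knows why, and the evidence is sparse.

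Notice where the microscopy comparison stops. There, the label alone can expose the trouble. Here, as with the untreated clocks, the baseline looks fine: empty phage can be perfectly clean because the background needs the peptide too. We must vary the linker with the peptide still present.

Build signal peptide, nonapeptide, three alanines, p3. Anti-phage detection needs no tags, so remove them and the amber codon by inverse PCR. Run matched virion dilutions on enzyme-coated and milk-only wells, alongside peptide-free phage, and lengthen the spacer only if target binding is lost. Should anyone find a candidate sticky in the original vector, have them retest it on three alanines before rejecting it.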